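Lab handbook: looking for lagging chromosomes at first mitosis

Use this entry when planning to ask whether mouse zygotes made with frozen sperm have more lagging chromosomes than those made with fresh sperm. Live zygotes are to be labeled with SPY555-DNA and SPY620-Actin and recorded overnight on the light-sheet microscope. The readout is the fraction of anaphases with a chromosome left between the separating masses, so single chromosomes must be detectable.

A hurried count could miss faint laggards, because zona-intact mouse zygotes are reported to stain much less brightly with this pair.

1. Try stripping about 10 with brief acid Tyrode's, rinsing promptly in KSOM to limit acid exposure.
2. Stain alongside intact siblings for 1.5 hours (DNA 1:1,000, actin 1:2,000), so only preparation differs.
3. Compare stage-matched, background-subtracted brightness at identical unsaturated settings, and check division, since harmlessness is not established.
4. If stripping clearly improves needed signal and division is unaffected, adopt it and reset exposures on stripped zygotes to avoid saturation. Otherwise, keep them intact.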